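It is easy to read a large spontaneous signal at a hyperexcitable fly synapse as one unusually potent vesicle. It is probably several released together, and using it as the unit undercounts the vesicles in a stimulated response. What looks like one unit must be verified where it is measured.

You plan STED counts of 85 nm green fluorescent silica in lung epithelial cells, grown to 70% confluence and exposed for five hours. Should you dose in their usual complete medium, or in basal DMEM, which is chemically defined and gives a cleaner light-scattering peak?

Here too a signal stands for an individual, and any unresolved group will shrink the total.

- The vesicle corresponds to a particle.
- The oversized event corresponds to a clump seen as one spot.
- Underestimated release corresponds to underestimated uptake.

The analogy cannot tell you which medium causes clumping. In fact, silica in basal DMEM can form micrometre-sized agglomerates on cells, however clean its scattering peak. These saturate the detector and frustrate segmentation, so the count may be lost altogether.

Choose complete medium with 10% fetal bovine serum, whose adsorbed proteins probably keep particles apart. Add silica just before use, at about 50 µg/mL. Let images of exposed cells decide whether dispersion is adequate: accept discrete spots, and decrease the dose if large patches sit on the membrane.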